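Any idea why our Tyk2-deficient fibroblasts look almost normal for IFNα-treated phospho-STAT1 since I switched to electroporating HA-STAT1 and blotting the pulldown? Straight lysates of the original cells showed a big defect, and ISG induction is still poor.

You're probably masking the defect by overexpressing STAT1. Excess STAT1 can become phosphorylated on Y701 without any type I interferon signaling, and the pulldown keeps that background because the tagged protein carries it. This doesn't happen in every system, so check whether the band is already there without IFNα. I'd trust your original lysates and the ISGs.

Tyk2-deficient cells can also retain weak IFNα signaling through JAK1, and abundant substrate plus enrichment by pulldown can make that look substantial, especially if the control signal has plateaued. The pulldown also samples only transfected cells, whereas ISG induction reflects the whole dish. The other possibilities are a response to electroporated DNA, or that you're recovering more HA-STAT1 from the deficient cells or saturating the blot.

To separate these, run control and deficient cells with no electroporation, empty vector and HA-STAT1, each with and without IFNα for 15 to 30 minutes. Blot inputs and pulldowns for pY701, total STAT1 and HA at short exposures. An untreated band only with HA-STAT1 points to overexpression, and one in empty-vector inputs suggests a response to DNA. A defect that returns after dilution and normalization to HA means a measurement problem. Probe the inputs for phospho-STAT2 too, since it reports endogenous signaling and should remain low.

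If you need the tag, try five- to twentyfold less plasmid, allow 48 hours of recovery and use a submaximal IFNα dose, or make a stable pool with near-endogenous expression, then recheck the untreated baseline. Otherwise, go back to straight lysates of untransfected cells, and confirm the defect by restoring wild-type Tyk2.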